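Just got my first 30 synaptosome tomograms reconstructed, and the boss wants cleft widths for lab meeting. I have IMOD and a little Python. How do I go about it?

For 30 tomograms, I'd trace the membranes by hand in 3dmod and calculate distances in Python. Allow about a day.

1. Check the pixel size with IMOD's header command, making sure it includes binning. Around 1 nm per voxel works well.

2. Select junctions with presynaptic vesicles, a PSD and two clear membranes seen edge on. Record your exclusions. Follow each postsynaptic membrane through the volume and score it as a sealed compartment, an open patch or uncertain. In some preparations, open ones have wider clefts despite a convincing PSD, while sealed ones stay nearer intact spacing.

3. Make two open-contour objects, one per membrane. Trace the bilayer centers along the PSD on five to ten slices about 5 nm apart, avoiding the flared edges. Averaging a few slices in Slicer helps with visibility.

4. Export with "model2point -object -float cleft.mod cleft.txt", which gives object, contour, x, y and z.

5. Convert to nanometers, fit a plane to one membrane using NumPy's SVD, and take perpendicular distances from the other membrane's points. For curved clefts, interpolate both surfaces densely and use SciPy's cKDTree instead, since sparse points inflate nearest-neighbor distances.

6. Plot one median per synapse, and report the median, interquartile range and number of preparations for each class separately.

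Expect roughly 20 to 35 nm, possibly 40 or more for open patches, and label it as center to center, since the gap itself is 4 to 5 nm smaller. If the meeting is tomorrow, take five perpendicular measurements per junction in Slicer and show them as preliminary, alongside one annotated image.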